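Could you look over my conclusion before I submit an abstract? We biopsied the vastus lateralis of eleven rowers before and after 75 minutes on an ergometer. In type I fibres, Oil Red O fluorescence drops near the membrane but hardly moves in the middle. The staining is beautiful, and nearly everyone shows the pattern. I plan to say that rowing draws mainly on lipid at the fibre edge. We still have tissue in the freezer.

Normally one would trust such a consistent pattern, but Oil Red O can produce it in every participant even when the centre loses lipid too. It misses many droplets and shifts signal towards the edge.

Cut fresh sections, fix them, and stain with BODIPY 493/503 for 20 minutes in darkness. Image within a day, calculate percentage stained area peripherally and centrally, and test the region-by-time interaction. BODIPY is not proven unbiased, so electron microscopy is another useful check. Until then, report reduced peripheral staining and say that central depletion may have been missed.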